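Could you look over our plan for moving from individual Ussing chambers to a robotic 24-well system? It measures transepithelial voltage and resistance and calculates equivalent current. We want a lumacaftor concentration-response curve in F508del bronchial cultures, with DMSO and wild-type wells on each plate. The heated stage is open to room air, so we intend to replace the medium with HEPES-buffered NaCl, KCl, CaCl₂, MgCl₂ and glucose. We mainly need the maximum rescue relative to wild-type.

Change the assay buffer first, because it lacks phosphate. That could shrink your maximum by more than half. Wild-type wells would read normally, so plate normalization would preserve the error.

Include 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ above and below the cells, replacing 4.9 mM KCl. Keep calcium in its own stock, adjust the mixture to pH 7.4 at 37°C, and check its clarity. Retain apical sodium, which the phosphate response requires. Use amiloride for sodium channels and sodium gluconate for any gradient.

Fill every well from the same solutions, stimulate, and finish with CFTRinh-172. Taking the inhibited equivalent current as I, plot 100 × I(lumacaftor)/I(wild-type) at each dose, with DMSO shown too.

The limited evidence comes from Ussing chambers, so devote your first plate to top-dose and wild-type wells with and without phosphate, at equal potassium, chloride and pH. Only the corrected wells should gain appreciably. Rerun any phosphate-free pilot curves instead of scaling them.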